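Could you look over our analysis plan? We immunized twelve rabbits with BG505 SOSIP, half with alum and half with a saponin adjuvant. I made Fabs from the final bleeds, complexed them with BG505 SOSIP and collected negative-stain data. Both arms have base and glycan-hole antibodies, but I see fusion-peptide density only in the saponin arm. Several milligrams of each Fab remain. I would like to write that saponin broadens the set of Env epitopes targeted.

First, map all twelve rabbits again on a related, native-like trimer that they never received and that their sera bind in ELISA. BG505 alone can miss antibodies, particularly against conserved gp41 sites, even when a whole arm looks negative. Incubate 15 µg trimer with 0.5–1 mg Fab overnight, purify by size exclusion, and keep conditions and particle counts comparable. Compare arms on each probe and on each rabbit's combined epitopes. If the gap closes, saponin may have changed only dominance or detectability. If it persists, check it by competition assay.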